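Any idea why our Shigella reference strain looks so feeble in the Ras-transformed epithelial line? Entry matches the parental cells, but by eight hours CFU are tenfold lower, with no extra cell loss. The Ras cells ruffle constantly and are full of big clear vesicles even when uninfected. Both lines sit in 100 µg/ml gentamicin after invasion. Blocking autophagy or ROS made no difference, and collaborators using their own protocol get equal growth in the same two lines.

Gentamicin is probably killing the intracellular Shigella. Ras drives macropinocytosis, which fits the ruffles and vesicles, so those cells would take up much more drug over eight hours.

- Treat both lines with 50 µg/ml for 30 minutes after invasion, wash three times, then continue without antibiotic, since even a low dose may build up in the Ras cells. Ask your collaborators for their dose and timing.
- To confirm, compare maintenance at 0, 5, 25 and 100 µg/ml, plating at one and eight hours. The gap should shrink at lower doses and close without the drug.
- Plate supernatants to check extracellular killing and regrowth. If regrowth is substantial, change the medium periodically, or use the lowest effective dose alongside drug-free wells.
- If the gap persists without gentamicin, count intracellular bacteria by inside/outside staining. A remaining deficit suggests real Ras-dependent restriction.

A 30 minute pulse of fluorescent 70 kDa dextran will check for increased macropinocytosis.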